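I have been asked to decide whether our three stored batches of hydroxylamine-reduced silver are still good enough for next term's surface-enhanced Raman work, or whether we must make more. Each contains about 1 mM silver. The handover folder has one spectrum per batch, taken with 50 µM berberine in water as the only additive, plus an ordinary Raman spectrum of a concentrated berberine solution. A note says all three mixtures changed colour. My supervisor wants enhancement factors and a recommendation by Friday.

The calculation is (I_SERS/c_SERS)/(I_Raman/c_Raman), but I need to consider that 50 µM first. Berberine is doing the aggregating here, and on this colloid its signal peaks near 1 µM, vanishes around 0.1 µM and is several times lower at 10-100 µM. I would be dividing a depressed intensity by fifty times the concentration, counting unadsorbed molecules too. Good silver could look over a hundred times worse than at its optimum.

The colour changes don't reassure me, since overdosed colloid also aggregates. Nor will a coverage estimate help, because plausible particle counts put a monolayer anywhere from 0.2 to 5 µM.

So I will remeasure every batch at 1 µM, mixing one volume of 20 µM stock with nineteen of colloid. I will read each immediately and integrate 1242-1308 cm⁻¹, treating differences of 5-10% as scatter.

That optimum is only coarsely known, and stored silver might differ. Before discarding anything, I will try 0.5 and 2 µM in fresh portions and check which dose gives the strongest extinction near 700 nm.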